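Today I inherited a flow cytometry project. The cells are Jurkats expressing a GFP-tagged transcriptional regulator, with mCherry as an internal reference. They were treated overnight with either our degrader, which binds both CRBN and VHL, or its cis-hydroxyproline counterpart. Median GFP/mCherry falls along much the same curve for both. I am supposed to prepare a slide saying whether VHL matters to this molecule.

Each ratio comes from a night of compound entering cells, recruiting ligases and removing reporter. The mCherry corrects for expression, but tells me nothing about how much compound got in. If the cis isomer builds up more, its working CRBN arm could make up for a sizeable missing VHL contribution. My slide has to say "unresolved."

What I need most is the original degrader on matched wild-type and VHL-knockout reporter cells, using more than one clone. I'll sample early as well as overnight, because an endpoint can hide slower degradation. A loss of speed or potency would show that VHL contributes.

I'll include the cis isomer on the knockout plate, where outperforming the parent would expose a VHL-independent edge. Then I'll run a CRBN NanoBRET tracer assay and compute IC50(live)/IC50(lysed) for each molecule, bracketing our treatment time. Matching lysed values and a smaller cis ratio would suggest better intracellular availability. There is too little precedent to assume that ours behaves this way, so I'll measure it.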